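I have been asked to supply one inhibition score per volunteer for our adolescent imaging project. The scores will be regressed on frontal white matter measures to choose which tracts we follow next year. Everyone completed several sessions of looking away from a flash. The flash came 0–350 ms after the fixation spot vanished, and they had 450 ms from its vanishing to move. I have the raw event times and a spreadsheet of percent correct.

The deadline started before the flash, so these saccades were launched with very different amounts of cue information. Some are guesses, some were captured by the flash, and some are late lapses. Percent correct blends them, so I could end up selecting a tract that merely tracks willingness to wait.

I will return to the raw trials, keep the fast ones, and subtract cue onset from saccade onset. For each volunteer, I will plot correct / (correct + errors) against that interval in sliding 30 ms bins. I expect chance performance first, a dip near 100 ms, and then recovery.

After fitting a curve that allows a dip, I will take the time at which it rises through 75% as my regression score. Lapses get their own column, calculated as one minus accuracy on that person's plateau. Bootstrapping trials will show how precise the scores are. Anyone with too few early saccades gets only a lapse estimate.

Laboratories disagree on how well this pattern holds, so I will inspect our individual curves before anyone ranks tracts.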